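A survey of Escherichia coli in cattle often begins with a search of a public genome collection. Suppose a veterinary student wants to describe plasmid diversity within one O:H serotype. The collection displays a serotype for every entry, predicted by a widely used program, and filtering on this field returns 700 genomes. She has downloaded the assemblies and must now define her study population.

A displayed serotype records one past run of a program. Another run may disagree, possibly because of versions, settings or input type. If disagreements mostly point one way, the filter has admitted a second population, whose plasmids will be credited to the first. In Salmonella, differences of several percent are plausible, though evidence is limited. The rate for E. coli must be measured.

Begin by rerunning the same program on every assembly, alongside a second typer. Compute pairwise agreement as matches divided by genomes compared. A second typer that sides with the rerun may have only seemed wrong against the database. Remove probable mixtures, count partial calls separately, and group the remaining conflicts by antigen.

For an H conflict, construct a fliC tree containing disputed genomes, undisputed genomes and serologically confirmed references. For an O conflict, use the O-antigen genes. Then cluster core genome allele profiles and gene content separately. Reassign groups for which rerun, tree and clusters agree. Borrowing the nearest reference's serotype is insufficient, because close relatives can carry different antigens. Groups distinguished only by genome similarity remain unresolved, and the survey should be repeated without them.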